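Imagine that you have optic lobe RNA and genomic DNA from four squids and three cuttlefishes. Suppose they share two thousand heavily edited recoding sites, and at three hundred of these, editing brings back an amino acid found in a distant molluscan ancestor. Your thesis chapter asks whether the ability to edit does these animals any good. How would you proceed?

Notice those three hundred. Their history shows that G was once acceptable, which doesn't make them mere repairs. Labs disagree over whether recoding sites turn into G more slowly than silent edited sites, so check that while varying your species, then your criterion for ancestral editing. Next, use weakly edited sites to bound how many strong ones must prefer G if editability is worthless. Predict their substitutions from nearby and distant background rates, and count the real ones. A robust shortfall lets you write "some editing is likely beneficial," whereas "adaptation is proven" overreaches. Test all two thousand.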